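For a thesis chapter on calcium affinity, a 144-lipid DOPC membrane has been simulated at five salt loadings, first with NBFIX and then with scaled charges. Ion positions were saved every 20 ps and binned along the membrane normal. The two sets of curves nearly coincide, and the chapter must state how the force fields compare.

Reporting equal affinity would mistake shared depth for shared binding. Each bin adds coordinated ions to hydrated ones, and NBFIX suppresses coordination while leaving that depth accessible. Recovering binding therefore requires a distance test:

Bound per lipid = ⟨ions within 0.325 nm of any phosphate or carbonyl oxygen⟩ / 144.

Count each ion once per frame. Because binding depletes the solution, plot this against 55.5 M times the ion-to-water ratio far from the membrane. Expect NBFIX to lie much lower for DOPC. For phosphatidylserine, add carboxylate oxygens and presume no ranking.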